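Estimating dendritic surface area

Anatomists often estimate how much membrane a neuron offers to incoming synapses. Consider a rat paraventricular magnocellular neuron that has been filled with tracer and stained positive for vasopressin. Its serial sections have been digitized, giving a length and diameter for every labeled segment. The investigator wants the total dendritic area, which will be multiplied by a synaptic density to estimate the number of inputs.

The area is the sum of π × diameter × length over dendritic segments, so it depends on which segments qualify. Subtracting a single axon is unsafe, because these neurons can have several axon-like processes, and each one overlooked adds false dendritic membrane.

Return to the sections, verify every origin on the soma and proximal dendrites, and judge each process by its entire course. Exclude main axons, which arc past the fornix toward the median eminence, and their collaterals. Also exclude independent processes that contain vesicular glutamate transporter 2, run far without tapering, or branch extensively into fine beaded strings. Tally these classes separately.

A fiber that stops at a myelinated tract may reappear farther along it or in its targets. Search there before classifying it, and mark any connection as inferred.

Short, finely beaded dendritic offshoots remain ambiguous, since beading alone proves little. Calculate the area with and without them. Few such neurons have been reconstructed, and their initial segments are unconfirmed, so establish the number of axon-like processes afresh in each cell.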